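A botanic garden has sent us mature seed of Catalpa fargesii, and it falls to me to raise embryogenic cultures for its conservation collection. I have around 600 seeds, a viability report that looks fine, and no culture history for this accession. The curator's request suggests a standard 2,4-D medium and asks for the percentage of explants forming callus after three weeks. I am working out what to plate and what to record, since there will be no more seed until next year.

Staking everything on 2,4-D would be risky. In the close relative C. bungei, mature embryos given 2,4-D with little cytokinin tend to produce brown callus that does not survive subculture. A medium dominated by benzyladenine (BA) gives green callus on about half or more, and that is where embryogenic tissue eventually comes from. A single callus percentage would hide the difference.

Support for this is slim even in that species, and I cannot assume it carries over. I will keep a small 2,4-D treatment and follow any healthy yellow callus too.

First, I will prepare full-strength MS with 0.2 mg/L naphthaleneacetic acid (NAA) and BA at 1.0, 1.5 or 2.0 mg/L. All plates get 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Each treatment needs three replicates of about 27 explants, held at 25°C without light.

Second, the embryos go on intact. When the cotyledons, hypocotyl and plumule have emerged, I will cut them apart and continue on the same medium, renewing it every three weeks. At 20 days I will tally green, yellow and brown callus separately. If two media give similar amounts of green, I will favor the one that browns less.

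Third, I will take the green, compact callus forward even though it shows no sign of embryos. It goes to DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16 hours of light daily at about 50 µmol/m²/s. I should not trim the NAA, because too little can sharply reduce the response.

Fourth, whatever becomes yellow-green moves to 1.5-strength MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, for inspection 20 days later. The change of salts matters, since DKW suits the middle stage but appears not to support this last one.

Finally, I will multiply my three stage rates and report that yield to the curator. A few embryogenic calli per hundred explants would be respectable, and I will recommend a medium only after seeing embryos.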